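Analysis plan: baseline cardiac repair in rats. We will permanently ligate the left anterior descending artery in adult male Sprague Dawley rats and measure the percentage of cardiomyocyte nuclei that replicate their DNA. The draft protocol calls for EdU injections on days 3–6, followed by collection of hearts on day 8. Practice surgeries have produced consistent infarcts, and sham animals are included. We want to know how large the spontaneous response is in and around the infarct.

Most people would label in the first week, as drafted, because the wound is then full of proliferating cells. Those are mainly inflammatory and interstitial cells, and cardiomyocytes can respond much later. In adult male FVB/NJ mice with permanent ligation, their DNA synthesis peaks around days 12–15, and first-week labeling captures about a tenth as much or less. That timing rests on limited evidence and may differ in rats, so we will locate our own peak first.

1. Assign pilot cohorts to daily EdU on days 2–5, 6–9, 9–12, 12–15, 15–18 or 18–21. Each injection marks only cells replicating shortly afterward, so a later harvest cannot rescue early dosing.
2. Give every cohort the same rat-appropriate dose, and harvest two days after its last injection.
3. Take five evenly spaced sections from the ligature toward the apex.
4. Identify cardiomyocyte nuclei with an intronic Tnnt2 RNAscope probe validated for rat, then develop the EdU. Cytoplasmic stains can make neighboring interstitial nuclei look like muscle nuclei.
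5. Calculate 100 × double-positive nuclei / all probe-positive nuclei separately for the border zone, surviving muscle within the infarct, and remote myocardium.
6. Aim for 25 positives per injured zone near the peak, since relative counting error is about 1/√k for k positives. Mouse peak rates of roughly 0.5% at the border and 2% in the infarct suggest starting with 5,500 and 1,300 nuclei. Each rat is one replicate.
7. Confirm delivery from labeled interstitial cells, and check that sham and remote cardiomyocytes are almost all negative.
8. Run the main study in the window with the highest pilot labeling.

We will report DNA synthesis during that window. EdU does not establish division, so we will also look for phospho-histone H3 with condensed chromosomes as evidence of mitosis.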